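A yeast microscopist naturally assumes that a tag shared by mutant and control cancels out. Yet a fluorescent tag on the wall-building enzyme Bgs1 partly repairs division in cells lacking the anchoring protein Pxl1. Normal cells have nothing to repair, so the gap narrows and Pxl1 seems less important than it is.

In budding yeast, a mutant cell-cycle protein reportedly worsens defects in finishing mitosis when tagged, but relieves them when untagged. Nobody knows why. In both cases, something added for detection alters the comparison itself.

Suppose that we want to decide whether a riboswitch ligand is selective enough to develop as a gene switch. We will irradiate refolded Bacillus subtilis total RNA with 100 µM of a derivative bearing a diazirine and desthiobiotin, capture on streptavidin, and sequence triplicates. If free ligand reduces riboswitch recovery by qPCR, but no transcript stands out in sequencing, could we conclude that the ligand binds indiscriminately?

Here too, a modified molecule speaks for the original, and an appendage can bring interactions of its own that get credited to its carrier. The ligand corresponds to the yeast protein, and desthiobiotin to its tag, although the cases need not share a mechanism.

In this assay, the tag or its linker probably touches many RNAs weakly, and irradiation fixes those contacts. Background rises, so we might discard a selective ligand.

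The conclusion would therefore be unsafe. Preinstalled desthiobiotin can hide a true target in sequencing even when competition works, because competition at the target says nothing about everything else captured. Unlike the yeast workers, we need a tag for recovery, but we can postpone it. Crosslink with a compact alkyne probe, precipitate, and click on 0.1 mM desthiobiotin azide for one hour at 37 °C. Accept losing about half the material, and judge selectivity against a matched diazirine-alkyne probe lacking the ligand.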